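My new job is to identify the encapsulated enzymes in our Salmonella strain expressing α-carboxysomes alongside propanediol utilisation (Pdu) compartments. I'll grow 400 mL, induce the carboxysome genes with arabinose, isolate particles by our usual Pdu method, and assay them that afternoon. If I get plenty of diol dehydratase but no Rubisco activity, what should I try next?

Most of the cell goes down the sink before I measure anything. Whenever cleanup removes some constituents more readily than others, the remainder gives a distorted account of the starting material. Soil scientists meet this when they rinse separating salt out of a mineral fraction: organic carbon leaves too, and the minerals seem poorer in it than they were.

My rinse is the particle isolation, and my carbon could be Rubisco. I might spend weeks raising induction in cells that already package it. Indeed, in this host the Pdu method yields no detectable Rubisco activity, despite the compartments' similar sizes and shared shell proteins. Nobody knows why, so I can't design a compromise buffer and trust it.

Next I should grow 800 mL and halve it before lysis. One half gets the Pdu method unchanged. The other gets the complete carboxysome method, including sonication and a 10–50% sucrose gradient at 105,000 × g for 30 minutes. I'll assay both enzymes in each. If Rubisco is still missing, I'll search the lysate and discarded fractions before calling it unencapsulated.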